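An enzyme fused to a bacterial protein can report that protein's delivery into host cells. Yet some proteins travel efficiently with the enzyme at only one end, possibly because the other placement hides a signal or disturbs folding. Good expression doesn't exclude a false negative.

Similarly, a soluble peptide can become insoluble when given a dye for a binding assay, even far from its binding motif. The reason is unknown. In both cases, adding the means of detection changes the thing detected.

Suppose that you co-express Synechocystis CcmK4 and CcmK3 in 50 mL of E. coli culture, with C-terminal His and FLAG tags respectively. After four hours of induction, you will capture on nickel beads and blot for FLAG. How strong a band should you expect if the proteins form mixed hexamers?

Here too, one labelled design represents the native molecules, and any damage it does will pass for their own behaviour.

| Earlier cases | This experiment |
|---|---|
| Enzyme or dye | His and FLAG |
| Protein or peptide | CcmK4 and CcmK3 |
| Lost delivery or solubility | Reduced co-purification |

Expect a weak band that understates association. C-terminally tagged CcmK4 gives multiple bands, probably through proteolysis, and same-end tagging lowers the partner signal by an unknown mechanism.

The peptide problem is solved by labelling a different binder, but here moving a tag suffices. Put His on CcmK4's N-terminus and keep FLAG on CcmK3's C-terminus. Expect a clear band, though weaker than a control mixing His- and FLAG-tagged CcmK4.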